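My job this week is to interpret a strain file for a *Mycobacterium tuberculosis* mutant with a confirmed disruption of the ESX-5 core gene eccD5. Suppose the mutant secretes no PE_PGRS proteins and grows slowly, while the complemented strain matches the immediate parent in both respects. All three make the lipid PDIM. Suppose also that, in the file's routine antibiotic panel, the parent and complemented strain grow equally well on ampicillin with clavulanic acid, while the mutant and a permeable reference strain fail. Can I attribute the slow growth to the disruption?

The question for me is whether anything stays abnormal once the gene is back. Viable ESX-5 core mutants can carry a background defect that PDIM chromatography misses. It shows up as hypersensitivity to ampicillin plus clavulanic acid that persists even when complementation has restored secretion. With that pattern, I would need to sequence or rebuild the strain.

Here, the complemented strain tolerates the combination as well as its parent does. The permeable reference fails, so the drugs were working, and the return of PE_PGRS secretion shows that the added gene functions. Only the mutant is hypersensitive, which assigns that trait to the mutation. It does not tell me how the mutation causes it, but I am not being asked for a mechanism.

That leaves the usual controls, and they are in order. PDIM is present throughout, and the growth defect appears with the disruption and disappears with complementation. I will attribute the slow growth to loss of eccD5 and keep using these strains.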